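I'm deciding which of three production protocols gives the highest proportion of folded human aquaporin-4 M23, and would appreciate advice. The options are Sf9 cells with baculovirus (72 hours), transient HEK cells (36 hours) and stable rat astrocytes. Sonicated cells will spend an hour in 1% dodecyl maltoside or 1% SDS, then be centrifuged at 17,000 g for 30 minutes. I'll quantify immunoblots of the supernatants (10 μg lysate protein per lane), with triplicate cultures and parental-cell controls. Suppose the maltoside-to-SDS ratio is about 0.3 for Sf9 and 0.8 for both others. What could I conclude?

SDS extracts nearly all the aquaporin-4, including most misfolded material, whereas dodecyl maltoside mainly extracts properly folded membrane protein. The ratio is therefore a practical proxy for the folded proportion. Since each ratio compares two extracts of the same culture, differences in total expression largely cancel, provided the bands are within the blot's linear range.

You might wonder whether 72 hours of strong baculovirus expression overloads the folding machinery, so that the low ratio reflects expression level more than anything about insect cells. That is quite possible, and it would matter if you were claiming that Sf9 cells are inherently worse hosts. But you are choosing among complete protocols, and the promoter, infection and harvest time are all part of the Sf9 protocol. Protein that aggregates through overexpression is still a real loss from that process.

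Assuming the triplicates agree, the HEK and astrocyte protocols give the highest proportion of folded protein by this measure, about 80% against 30% for Sf9. The result does not separate those two, so choose between them on yield, cost and convenience.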